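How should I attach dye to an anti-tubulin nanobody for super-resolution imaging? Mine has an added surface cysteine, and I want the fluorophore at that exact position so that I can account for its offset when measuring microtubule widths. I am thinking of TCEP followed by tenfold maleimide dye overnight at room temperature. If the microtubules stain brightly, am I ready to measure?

Bright staining arises from any labeled nanobody that binds, including one with dye on its lysines, which overnight maleimide reactions modify. Your added cysteine might meanwhile be stuck in a disulfide dimer. In cytochrome b5 T70C, such a dimer survives TCEP, and whether the protein or the protocol is to blame, 10 mM DTT reduces it.

Try that for 30 minutes, desalt thoroughly, and immediately label with fivefold dye for two hours. Verify monomer in the desalted sample on a nonreducing gel. Measure widths once peptide mapping puts dye only on the added cysteine, sparing the native ones.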